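Adding something to an experiment adds all its properties, including those nobody is testing. Microbiologists meet this when they switch on a replacement gene with sugar. In some metabolic mutants the sugar alone restores susceptibility to bacterial viruses, and the gene gets the credit. Giving sugar to cells carrying an empty vector exposes the error.

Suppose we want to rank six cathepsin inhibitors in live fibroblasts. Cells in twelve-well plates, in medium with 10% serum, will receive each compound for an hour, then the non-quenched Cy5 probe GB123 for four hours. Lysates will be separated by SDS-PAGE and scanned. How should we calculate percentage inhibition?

Like the induction, the probe delivers more than its intended function. Its reactive warhead corresponds to the gene, and its dye and scaffold to the sugar. Any labeling that those cause would resist protease inhibition, making every compound look weaker.

Here the extra target is known to be serum albumin, which stays fluorescent through SDS-PAGE for reasons not established. Expect a strong band near 66 kDa with both GB123 and its nonreactive amide analog GB125, but a weak one with the quenched probe GB119.

Run GB123 and GB125 at 1 µM, and include a one-hour pretreatment with 50 µM JPM-OEt as a reference inhibitor. Select bands at 24–35 kDa that JPM-OEt suppresses and GB125 leaves unlabeled. Calculate inhibition for each band against its uninhibited counterpart, leaving albumin out.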